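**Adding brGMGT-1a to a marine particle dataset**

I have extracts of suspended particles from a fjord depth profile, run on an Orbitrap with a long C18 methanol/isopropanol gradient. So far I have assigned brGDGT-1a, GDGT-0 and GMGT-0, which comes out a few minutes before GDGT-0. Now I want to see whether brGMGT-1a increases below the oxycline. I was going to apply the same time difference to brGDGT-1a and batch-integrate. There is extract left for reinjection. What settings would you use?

**Best answer**

Put your first search in the minute after brGDGT-1a, including its tail. Expect brGMGT-1a as a double peak, roughly 0.4 and 0.7 minutes behind it. The early elution of GMGT-0 does not carry over to this branched compound, so your proposed window would probably miss it.

Extract m/z 1022.010 for brGDGT-1a and 1019.994 for brGMGT-1a, then inspect the rest of the trace too. Use about 3 ppm, since the bridged compound's second carbon-13 peak is only about 9 ppm below brGDGT-1a.

Reinject for MS/MS on each candidate. BrGDGT-1b has the same formula but readily loses a whole alkyl chain, a loss that the bridge suppresses. Integrate both confirmed peaks, sum their protonated, ammonium and sodium forms, and divide by your internal standard. That lets you compare depths, although true ratios between compounds need response factors.

Those offsets rest on a single method. Measure your own with a characterised extract, and check that its distribution agrees between normal and reversed phase.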